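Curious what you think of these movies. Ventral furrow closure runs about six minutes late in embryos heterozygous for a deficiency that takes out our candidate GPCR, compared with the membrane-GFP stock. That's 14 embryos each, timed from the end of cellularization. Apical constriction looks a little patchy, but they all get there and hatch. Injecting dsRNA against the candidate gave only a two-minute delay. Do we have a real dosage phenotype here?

Possibly, but from those numbers I wouldn't pin it on the GPCR yet. Genetic background is my first suspect, followed by another gene in the deficiency. Temperature or altered cellularization could also shift your timing. Two minutes after RNAi could be injection effects alone, although knockdown may be incomplete and would spare maternal protein.

Outcross the deficiency and film heterozygotes alongside wild-type siblings without balancers, about 20 each at a fixed temperature. Score blind, measure apical area over time, and genotype afterward. Run reciprocal crosses, since siblings share any maternal effect.

If the delay persists, test a null allele and rescue the deficiency with one genomic copy of the GPCR, which is the decisive experiment. Failing that, use smaller overlapping deficiencies. Any RNAi repeat needs control dsRNA and qPCR to confirm knockdown.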